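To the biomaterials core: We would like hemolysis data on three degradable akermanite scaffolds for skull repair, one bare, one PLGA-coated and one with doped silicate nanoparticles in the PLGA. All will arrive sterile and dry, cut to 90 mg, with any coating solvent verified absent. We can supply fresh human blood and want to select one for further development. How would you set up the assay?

Thank you for the details. Residual solvent is what people generally fear with polymer coatings, but you have excluded it.

The important choice is when to stop, because your material keeps reacting for as long as it is wet. An endpoint designed around rapid responders will report a gradual responder as doing nothing. Barrier cultures from mouse stem cells, for instance, look like failures on the two-day schedule used for human ones, although they seal after about a week. Why they lag is unknown.

Our default one-hour assay would do that to your scaffolds, passing all three and giving you no grounds to choose. These ceramics can show no early hemolysis and yet, by 24 hours, lyse anywhere from very few cells to around a third, depending on the coating. Continued ion exchange is probably responsible.

We propose separate triplicates for 1 and 24 hours at 37 °C, starting with each piece in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline. Each time gets its own saline and water-lysed controls and cell-free scaffold blanks, because cells weaken and scaffolds shed particles overnight. We'll spin twice and read 541 nm minus 700 nm. You will receive both sets of percentages, and should select on the 24-hour set.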